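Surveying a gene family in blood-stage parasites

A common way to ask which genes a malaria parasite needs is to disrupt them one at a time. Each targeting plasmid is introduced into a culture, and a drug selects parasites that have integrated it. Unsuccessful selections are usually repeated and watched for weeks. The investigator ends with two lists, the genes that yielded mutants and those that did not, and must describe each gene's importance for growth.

A selection comes up empty either because the gene is needed or because integration fails technically. Construct and locus problems recur with every repeat, so expect roughly one dispensable gene in six to resist disruption. This rate is poorly established, and should be checked against known dispensable targets. In a redundant family, where essential genes are rare, such cases can make up most of the second list. Report those genes as undetermined, and call one essential only when verified inactivation, such as conditional excision, stops proliferation.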